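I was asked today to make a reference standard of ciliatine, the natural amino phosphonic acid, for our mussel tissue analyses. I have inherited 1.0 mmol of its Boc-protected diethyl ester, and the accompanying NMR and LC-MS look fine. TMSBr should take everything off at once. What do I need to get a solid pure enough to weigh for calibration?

Those ethyl groups become ethyl bromide, right beside my freed amine. Skipping base and heat won't reliably stop alkylation, since there may be little acid around. I'll therefore slurry the ester in dry acetonitrile with both 3-mercaptopropyl silica (4 mmol of thiol) as a trap and triethylamine (4 mmol), then add 8 mmol of TMSBr at 0 °C and let it warm. Filtration, aqueous methanol and desalting follow complete cleavage. The precedent is only for piperidines, so I'll try a little first, checking for M+28 and N-ethyl protons.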